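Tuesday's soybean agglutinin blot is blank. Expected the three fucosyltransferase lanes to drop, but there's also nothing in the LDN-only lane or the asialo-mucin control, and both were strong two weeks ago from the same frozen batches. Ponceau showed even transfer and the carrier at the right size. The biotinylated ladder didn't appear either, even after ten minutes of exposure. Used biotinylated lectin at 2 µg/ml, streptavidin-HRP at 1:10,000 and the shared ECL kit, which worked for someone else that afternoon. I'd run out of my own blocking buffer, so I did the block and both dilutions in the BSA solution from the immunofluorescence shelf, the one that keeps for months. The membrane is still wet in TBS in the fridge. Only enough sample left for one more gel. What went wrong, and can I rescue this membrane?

The likeliest culprit is sodium azide in the borrowed BSA, and the membrane is very probably rescuable. Immunofluorescence blockers that keep for months usually contain azide, which inhibits HRP. The missing biotinylated ladder fits, because it needs only working streptavidin-HRP and ECL. Check the label or ask whoever made it.

Wash the membrane in TBST four times for ten minutes, then block for 30 minutes in fresh 3% BSA in TBST without azide. Avoid milk, which contains biotin and glycoproteins. The lectin may still be bound, but I'd repeat it at 2 µg/ml for an hour, since inactive conjugate may be occupying its biotins. Wash, add freshly diluted streptavidin-HRP at 1:10,000 for 45 minutes, wash well and develop. Judge success by the asialo-mucin, as the ladder may stay weak.

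During the washes, spot a little biotinylated lectin on two membrane scraps, block them, and probe with conjugate diluted in either the borrowed or the fresh BSA. If only the fresh one lights up, the buffer was responsible. If neither does, replace the conjugate before continuing.

Should the spot work but the blot stay blank, strip, reblock and reprobe it before using your last sample. Only interpret a drop in the fucosyltransferase lanes once the LDN-only lane is back. Even then, a drop can mean GalNAc is missing as well as masked by fucose, so confirm with an anti-LDN-F blot before calling it conversion.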